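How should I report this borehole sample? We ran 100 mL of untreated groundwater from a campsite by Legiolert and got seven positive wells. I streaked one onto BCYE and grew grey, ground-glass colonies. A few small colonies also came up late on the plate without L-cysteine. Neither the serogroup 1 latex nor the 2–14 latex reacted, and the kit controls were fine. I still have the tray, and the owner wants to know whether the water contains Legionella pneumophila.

Best answer: Most people would restreak to exclude cysteine carryover, see growth again, and report a false positive. However, some environmental L. pneumophila keep growing slowly and sparsely without cysteine and also miss both latex reagents, so both tests can reject the same genuine isolate. With your typical colonies, record "presumptive L. pneumophila, identification pending."

Settle it by mip qPCR. Spin 1 mL of well fluid at 13,000 × g for two minutes, resuspend in 200 µL of water, heat at 95°C for ten minutes, and use 1 µL per 10 µL reaction. Alternatively, run a colony in duplicate by MALDI-MS, requiring at least one score above 2.00. "No identification" is inconclusive.

If either method identifies L. pneumophila, report it as confirmed and note the atypical results. Otherwise, test your other six wells and any positive dilution trays before calling a false positive. How widespread these strains are is unknown, and the pattern alone proves nothing, so the result stays presumptive if you cannot get either test.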